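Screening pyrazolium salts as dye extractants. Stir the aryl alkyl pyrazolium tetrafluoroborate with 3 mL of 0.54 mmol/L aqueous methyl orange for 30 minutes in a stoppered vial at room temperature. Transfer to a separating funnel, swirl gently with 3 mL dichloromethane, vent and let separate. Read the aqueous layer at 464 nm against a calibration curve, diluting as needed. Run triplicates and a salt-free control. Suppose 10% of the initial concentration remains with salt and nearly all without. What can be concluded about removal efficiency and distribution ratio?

I start from what is measured: aqueous dye falls from 0.54 to about 0.054 mmol/L, and the salt-free control shows that dichloromethane and glassware remove almost none by themselves. If my conclusion were wrong despite that, the cause would have to be something that happens only with the salt present.

Could the salt merely suppress the colour? It would have to remove nine tenths of the absorbance even after dilution. Weak ion pairing in dilute solution is unlikely to do that, and 464 nm is near methyl orange's isosbestic point, so a modest pH shift would not either.

I take precipitation more seriously, because an ion pair stuck in the vial or at the interface would count as extracted. That would leave removal intact but inflate the distribution ratio. To halve the ratio, half the missing dye would have to stay out of the solvent. Only about 1.5 µmol is involved, under a milligram of ion pair, and such a bulky organic salt should dissolve readily in 3 mL of dichloromethane. A major deposit would also be conspicuously orange. I would rinse the vial with the extraction solvent and look at the interface, but I don't expect much loss.

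I conclude that removal is about 90% and is attributable to the salt, most plausibly through ion-pair extraction. With equal phase volumes, the distribution ratio by difference is (0.54 − 0.054)/0.054, or about 9. That value applies to this salt loading, pH and mixing procedure.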